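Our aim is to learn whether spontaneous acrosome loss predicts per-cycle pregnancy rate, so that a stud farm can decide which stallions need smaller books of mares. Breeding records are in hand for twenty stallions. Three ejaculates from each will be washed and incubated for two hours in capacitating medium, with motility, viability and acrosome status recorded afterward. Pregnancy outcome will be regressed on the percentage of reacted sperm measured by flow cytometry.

The predictor must represent the whole sample. Under these conditions motile sperm agglutinate, and cytometry of live suspensions discards them as aggregates. Membrane integrity may be understated by some 20–30 points while total acrosome reaction is inflated. Because the error depends on each stallion's motility and clumping, it could create or hide an association with fertility.

We will therefore lock in viability before breaking up aggregates. After a motility reading, sperm diluted to one million per mL will receive fixable red amine-reactive dye (1 µL/mL, 30 minutes, dark), followed by 2% paraformaldehyde. Within six hours of refrigeration they will be washed, treated with 1% Triton X-100 for 10 minutes, rewashed, and labeled for 10 minutes with 37.5 µg/mL FITC-PSA in Accumax. The PSA-dim percentage is the predictor.

Before modeling, we will subtract percent motile from percent membrane-intact for every ejaculate. Values well below minus four will trigger microscopy for residual clumps and a repeat preparation if any are found. The procedure has been tested in few stallions, so no horse is exempt from this check.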